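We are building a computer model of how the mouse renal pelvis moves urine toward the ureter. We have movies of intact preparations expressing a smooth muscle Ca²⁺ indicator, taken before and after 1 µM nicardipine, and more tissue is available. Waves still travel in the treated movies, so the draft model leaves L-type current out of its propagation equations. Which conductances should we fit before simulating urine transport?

Before dropping that current, compare nicardipine with isradipine across concentrations, alongside the selective T-type blocker TTA-A2. The need follows from how a drug response arises.

A wave travels while enough inward current remains to excite the next region. Each channel contributes roughly its normal current multiplied by its unblocked fraction. The pelvis expresses Cav1.3, an L-type channel less sensitive to dihydropyridines than Cav1.2, so surviving waves may still run on L-type current. Isradipine also inhibits T-type channels, so it may subtract two currents at once. At 1 µM, it can erase visible waves that nicardipine spares, and your equations would depend on which bottle you opened.

Since the unblocked fractions vary with both drug and dose, vary both.

1. Assign preparations to the three drugs or time-matched vehicle. Pilot with three mice each, and size further work from the variance.
2. Record baseline, then rise tenfold from 1 nM to 10 µM, waiting ten minutes and recording five at each step.
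3. Measure proximal and distal frequency and amplitude separately, since about half of normal waves stop short.
4. Build space-time maps along the pelvis. Calculate propagation as 100 × each wave's distance / the longest distance in that recording, include partial waves, and compare animal means.
5. Track the wall, because contractions can outlast detectable fluorescence.

Submicromolar suppression by both dihydropyridines supports fitting an L-type conductance. If only isradipine works, call the waves isradipine-sensitive and carry forward models using Cav1.3, T-type current, and both. Suppression by TTA-A2 supports a T-type term without identifying isradipine's target. Persistence cannot justify setting L-type current to zero, even if the response to 60 mM KCl disappears, because depolarisation strengthens the block.

Both explanations for the disagreement remain untested. Treat subtype labels in the model as provisional until checked with cell-specific deletion or dihydropyridine-insensitive mutants.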